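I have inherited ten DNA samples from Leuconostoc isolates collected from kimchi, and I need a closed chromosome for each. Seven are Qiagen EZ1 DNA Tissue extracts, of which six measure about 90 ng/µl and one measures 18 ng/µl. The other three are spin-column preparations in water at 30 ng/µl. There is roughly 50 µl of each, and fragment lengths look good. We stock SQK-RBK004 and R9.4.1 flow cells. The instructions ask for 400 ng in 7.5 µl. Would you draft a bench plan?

The key decision is to restrict how much EZ1 buffer reaches the transposase. More than 2 µl per reaction reportedly inhibits the preparation, and sodium azide may be responsible. Getting 400 ng from your stronger extracts would take 4.4 µl, so using less DNA is safer.

1. Sort the tubes by elution liquid. Allow at most 2 µl for EZ1 buffer and 7.5 µl for water.

2. Divide 400 by each concentration in ng/µl, and take that volume or the allowance, whichever is less. Make it up to 7.5 µl with nuclease-free water. This means 2 µl plus 5.5 µl of water for EZ1 samples, and 7.5 µl undiluted for column samples.

3. Multiply extract volume by concentration, and proceed if you have roughly 125 ng or more. Your six stronger extracts give 180 ng and the column samples give 225 ng, so all nine are ready. Lower amounts might also work, but that is uncertain. Routine cleanup is unlikely to help, and a low A260/230 alone is no reason for it, because EZ1 buffer depresses that ratio.

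4. Exchange the buffer of the weak extract, which would supply just 36 ng. Add an equal volume of AMPure beads, mix by flicking, collect on a magnet, wash as usual and elute in about 20 µl of water. Requantify, then recalculate with the 7.5 µl allowance.

5. Sequence to at least 50× per barcode. Closure is at risk below about 30× coverage, a mean read length of 2 kb or a read N50 of about 3 kb. If Flye leaves a chromosome open, try another assembler. If sound DNA produces few reads, consider buffer carryover before increasing the input.

These figures rest on narrow evidence, and the inhibition itself is unconfirmed. Your two free barcodes could carry a larger volume and a bead-cleaned portion of one strong extract as a check. Closure also depends on each genome's repeats, and the numbers may not transfer to other buffers, newer chemistries or ligation kits.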